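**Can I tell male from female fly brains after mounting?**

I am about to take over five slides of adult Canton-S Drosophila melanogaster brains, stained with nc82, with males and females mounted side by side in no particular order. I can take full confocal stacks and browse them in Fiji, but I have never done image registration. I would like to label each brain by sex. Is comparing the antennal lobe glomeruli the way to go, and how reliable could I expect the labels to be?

**Best answer**

You can do it by eye in the raw stacks, but start in the protocerebrum. With evenly stained adult brains from a stock like yours, someone who knows where to look is right essentially 100% of the time.

Scroll to these places, beginning with the first three:

1. Find the mushroom body peduncle and examine the neuropil surrounding it. This is the ring.
2. Find the central complex and look above it for the arch, which spans the dorsal protocerebrum.
3. Follow the arch sideways to where it meets the ring. This is the lateral junction.
4. Look at the pars intercerebralis, on the dorsal midline.
5. Finally, see whether the DA1 glomerulus supports your impression.

All of these are larger in males. Collectively, the male-enlarged regions are about 40% bigger. The reason for the order is that the ring, arch and junction give a stronger statistical signal than DA1. They aren't classical compartments, so if you stick to glomeruli and the usual atlas labels, you never look at the best evidence. There has been no head-to-head test against glomeruli alone, so the size of any accuracy advantage is an open question.

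To train your eye, open a known male and a known female side by side and step through matching depths. Repeat with several pairs, always weighing the regions together.

Then test yourself. Sex about 20 fresh males and 20 fresh females by external anatomy, stain and image them identically, and ask someone to code the files before you score them. Passing shows that you can do it with your preparation, and nothing broader. If you struggle, keep fresh material separated and labelled while you go over your landmarks and look for damage or uneven staining.

Once you get all or nearly all of them right, image your five slides, leave any torn or patchy brains unassigned, and label the rest.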